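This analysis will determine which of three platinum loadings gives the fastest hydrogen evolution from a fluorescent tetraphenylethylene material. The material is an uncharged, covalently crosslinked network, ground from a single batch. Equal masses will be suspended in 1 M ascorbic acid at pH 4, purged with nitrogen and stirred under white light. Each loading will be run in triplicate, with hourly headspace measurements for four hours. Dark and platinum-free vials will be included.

Concentrated ascorbate is a concern when a flexible cationic dye depends on its counterions to aggregate, because it can dissolve the dye and make added iodide necessary. Here the emitter is held in a neutral covalent network, with no counterions to exchange and no route to dissolution by that mechanism. We will therefore use the medium as specified. We will fit hydrogen amount against time over each vial's linear range, divide the slope by catalyst mass, and compare the loadings using means and confidence intervals, reporting the controls alongside them.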